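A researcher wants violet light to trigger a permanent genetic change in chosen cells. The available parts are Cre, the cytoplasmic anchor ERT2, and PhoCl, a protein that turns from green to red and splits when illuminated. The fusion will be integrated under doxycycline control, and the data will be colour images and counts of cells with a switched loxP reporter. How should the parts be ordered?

Red signal arises when PhoCl photoconverts, whereas switched cells require active nuclear Cre. Suppose each PhoCl separates independently with probability p. Anchoring both ends then frees p² of the enzyme, while one junction frees p: hypothetically, a sixteenth versus a quarter. This may explain why flanked Cre can redden without recombining, although the cause is unproven.

One anchor leaks heavily, however, so two must share that junction. This gives Cre-PhoCl-ERT2-linker-ERT2, using full-length Cre with a free N-terminus. Because residual leak grows with expression, induce weakly and briefly, then verify switching against dark controls.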